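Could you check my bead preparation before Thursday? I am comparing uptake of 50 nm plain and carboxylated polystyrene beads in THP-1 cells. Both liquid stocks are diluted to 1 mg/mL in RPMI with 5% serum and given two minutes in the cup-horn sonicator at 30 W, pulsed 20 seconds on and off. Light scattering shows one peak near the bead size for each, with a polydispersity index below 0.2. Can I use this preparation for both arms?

Yes, use it for both. Shared sonication becomes a concern when a panel includes aminated polystyrene beads, which it can aggregate in serum-containing medium at settings that suit other surfaces. Those beads call for a comparison with an aliquot that has only been vortexed. Yours are plain and carboxylated, and your measurements show that both are well dispersed after treatment. Keep your settings, dose the cells at matched concentrations, and include your usual untreated wells. Recheck particle size at the end of the exposure, and compare uptake as planned.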